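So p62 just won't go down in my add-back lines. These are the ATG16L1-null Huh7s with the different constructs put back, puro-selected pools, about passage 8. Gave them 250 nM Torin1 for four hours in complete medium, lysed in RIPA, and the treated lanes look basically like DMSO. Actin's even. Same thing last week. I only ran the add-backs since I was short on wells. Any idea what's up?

My best bet is the readout, since four hours of Torin1 often barely shifts p62. Without parental and null lanes, though, you can't yet tell that from failed rescue.

1. The treatment may be too short, with new p62 synthesis masking degradation. Try 8, 16 and 24 hours, and use LC3-II flux as your main readout.
2. The pools may be poorly rescued, since puro resistance doesn't guarantee expression. Blot for ATG16L1 and stain to see what fraction is positive, because nonexpressing cells full of p62 can swamp the signal. If it's patchy, thaw an earlier passage or sort.
3. The Torin1 may have gone off. Phospho-S6K or phospho-4E-BP1 should collapse, and if not, use a fresh stock.
4. RIPA can leave aggregated p62 in the pellet, hiding changes. Lyse in hot 2% SDS and sonicate.
5. Any WD40 deletions may be slow or inactive. Losing the whole domain can delay p62 clearance by up to a day, and losing one repeat breaks the propeller and can prevent rescue altogether. This varies between systems, so check their time course against full-length.

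First, blot your leftover lysates for ATG16L1, LC3 and phospho-S6K. Then run parental, null and full-length add-back with DMSO, Torin1, 100 nM bafilomycin and both drugs for four hours. That's 12 lanes, so leave the other constructs for later.

If full-length builds up LC3-II with bafilomycin like the parentals, and has less baseline p62 than the null, your rescue works. If only the parentals respond, rederive the pools. Should p62 stay flat even in parentals, switch to LC3 flux or HaloTag-LC3 processing.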